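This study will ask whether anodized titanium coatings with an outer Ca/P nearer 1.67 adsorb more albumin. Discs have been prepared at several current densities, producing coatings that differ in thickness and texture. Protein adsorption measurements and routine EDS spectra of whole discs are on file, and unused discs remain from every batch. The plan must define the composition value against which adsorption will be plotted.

The usual approach would take Ca/P from the whole-disc spectra, but on rough anodized coatings these can exceed cross-sectional values by up to around 0.5. Because the excess depends on the coating, it could reorder the batches and create or conceal a trend with adsorption. Our primary composition value will therefore come from the outermost 2 µm of polished sections.

Preparation. Every batch will have thin-film diffraction and face-on EDS on record before cutting, and none will be excluded for its face-on ratio. Unused discs will be sectioned normal to the surface, embedded in conductive resin, ground, and polished with diamond and then colloidal silica. Micrographs will document layer thickness and edge retention.

Acquisition. At least three separate line scans per batch, on replicate discs where possible, will cross from substrate to resin at 12 kV and 5,000–10,000×. Sampling will be about three points per micrometer, rising to ten for thin coatings. Individual points overlap and will not be treated as replicates.

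Window. We will define the outer layer by declining titanium with level calcium and phosphorus, and the surface by the loss of both into resin. The 2 µm window will exclude resin and voids and will shrink as needed to avoid the inner layer. Coatings about 1 µm thick will receive a 0.5 µm window and be flagged for signal mixing.

Analysis. Each scan will yield mean Ca atomic percent divided by mean P atomic percent. We will tabulate batch means and spreads, then plot adsorption against each mean's absolute distance from 1.67.

Limitations. The case for sections rests on limited agreement with diffraction and does not establish absolute accuracy. We will compare our ordering with the diffraction patterns and assess carbonate by infrared, since a ratio alone cannot identify hydroxyapatite. Because polishing may extract soluble calcium salts, we will also present the plot using face-on values.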